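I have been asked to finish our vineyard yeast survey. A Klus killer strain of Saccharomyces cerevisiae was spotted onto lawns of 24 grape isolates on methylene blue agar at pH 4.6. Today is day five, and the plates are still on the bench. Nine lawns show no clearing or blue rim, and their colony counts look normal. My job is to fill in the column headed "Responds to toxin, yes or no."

Can I put "no" for those nine? All three measurements ask whether cells died or stopped growing. A yeast that survives but elongates could pass every one, then form a white, raised halo that I might mistake for thick lawn.

So the plates stay. I have no known halo-forming pair to set the endpoint, so I will look every two days for two weeks, an untested but sensible schedule. I also need fresh plates carrying the producer beside its cured derivative, confirmed to have lost both the satellite RNA and the ability to kill a sensitive lawn.

Then comes the microscope. I will suspend lawn cells from beside each spot, ring or no ring, and from far away. Using one shape criterion, I will divide elongated cells by normal cells across about ten independent replicates. I can attribute a halo to the toxin only if the cured spot lacks it.

Evidence for this response is narrow, and my isolates may show nothing. Until I have looked, those nine entries read "no killing detected; morphology not assessed."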